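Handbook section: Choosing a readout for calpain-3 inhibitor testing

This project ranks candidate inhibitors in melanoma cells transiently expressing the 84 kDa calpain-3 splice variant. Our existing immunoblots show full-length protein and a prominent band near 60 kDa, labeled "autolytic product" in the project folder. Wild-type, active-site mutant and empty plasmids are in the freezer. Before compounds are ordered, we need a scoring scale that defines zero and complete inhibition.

The label "autolytic" has no mutant comparison behind it. In melanoma cells, expect this variant's active-site mutant to give similar fragments, perhaps lighter, and about as much full-length protein as the wild type. Defining complete inhibition as loss of the 60 kDa band could therefore reject effective compounds.

1. Blot all three transfections at 24 hours, collecting attached and floating cells separately, because the wild type causes detachment.
2. Include samples lysed directly in denaturing buffer to exclude cleavage during extraction.
3. Calculate fragments / (fragments + full length) for each construct. The mutant estimates the cleavage that would survive perfect, selective inhibition. Other proteases are the presumed cause, although none has been identified.
4. Abandon fragment scoring if the two fractions overlap across replicates, because there is then no usable assay window.
5. Build the scale on substrate cleavage, with vehicle-treated wild type as zero inhibition and the mutant as complete inhibition. First confirm that the mutant matches empty vector, since its inactivity needs a direct check.
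6. Record detachment as supporting evidence, because it can distinguish constructs whose bands look alike.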